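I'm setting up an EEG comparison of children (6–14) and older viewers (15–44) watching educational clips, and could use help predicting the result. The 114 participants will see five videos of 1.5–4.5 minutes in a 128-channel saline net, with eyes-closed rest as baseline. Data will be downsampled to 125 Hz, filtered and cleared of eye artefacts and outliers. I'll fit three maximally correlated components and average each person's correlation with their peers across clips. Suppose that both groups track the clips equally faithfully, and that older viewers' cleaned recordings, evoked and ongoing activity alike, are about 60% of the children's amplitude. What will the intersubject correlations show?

My first question is whether smaller signals mean smaller correlations. Correlated component analysis grew up on fairly uniform adult samples, and it relies on shared scalp patterns and, when covariances are pooled, broadly comparable amplitudes. Correlation itself, though, depends on the proportion of variance that is shared. If evoked and ongoing activity both shrink to 60%, covariance between older viewers falls to 36%, as does their variance, and the ratio is unchanged. A fixed amplifier noise floor could break that cancellation, but it would have to rival the ongoing EEG, and it is normally far smaller after spatial filtering.

I also wonder whether the children's larger signals would dominate a pooled fit. They would carry more weight, but uniform scaling leaves the best spatial filters the same for both groups. A formula normalising by pooled variance would penalise mixed-age pairs by roughly 12%, but comparisons among age peers escape that mismatch.

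So I expect about equal intersubject correlations in the two groups, with no drop from the amplitude difference. A clear age gap would point to something beyond overall scale, such as different response consistency or scalp patterns.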